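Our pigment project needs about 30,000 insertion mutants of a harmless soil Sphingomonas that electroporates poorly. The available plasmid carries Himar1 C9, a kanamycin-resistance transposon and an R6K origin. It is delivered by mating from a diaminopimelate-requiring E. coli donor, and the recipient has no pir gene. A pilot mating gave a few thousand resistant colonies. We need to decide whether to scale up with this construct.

Go ahead with C9. High activity can cause trouble when a rare transformant must be expanded with enzyme and transposon on one replicating plasmid, because losses from leaky expression compound each generation. Decline in that setting calls for E137K under promoter and riboswitch control. An R6K plasmid cannot replicate without pir, so this one is a suicide vector and need not persist in the recipient.

1. Keep the construct unchanged, because high activity improves the chance of insertion before the plasmid disappears.
2. Divide 30,000 by the pilot yield and set up at least that many independent matings, with extras to allow for duplicates.
3. Keep recovery short, because outgrowth multiplies siblings.
4. Plate on kanamycin without diaminopimelate to select insertions and remove the E. coli.
5. Check several colonies for absence of the backbone, since plasmid integration also confers resistance.
6. Pool and count unique transposon-chromosome junctions, because colony counts can overstate diversity. Add matings until new sites level off at adequate sequencing depth.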